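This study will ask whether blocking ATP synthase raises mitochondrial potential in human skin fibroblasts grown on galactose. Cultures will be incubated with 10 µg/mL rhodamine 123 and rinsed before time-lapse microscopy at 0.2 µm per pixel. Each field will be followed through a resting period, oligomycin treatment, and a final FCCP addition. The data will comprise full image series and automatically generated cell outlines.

The primary outcome will be nuclear fluorescence, because oligomycin may dim quenched mitochondria and make cell averages falsely suggest hyperpolarization. This insulinoma artifact needs checking in fibroblasts.

We will spatially high-pass filter each series and use its temporal maximum projection to select nuclear regions never occupied by mitochondria. Their unfiltered intensities will be background-corrected, divided by resting values, and required to increase with FCCP. Filtered mitochondrial intensity will be tracked alongside them. Only a nuclear decline will count as semiquantitative evidence of hyperpolarization. Recordings with unresolved nuclei will remain uninterpreted.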